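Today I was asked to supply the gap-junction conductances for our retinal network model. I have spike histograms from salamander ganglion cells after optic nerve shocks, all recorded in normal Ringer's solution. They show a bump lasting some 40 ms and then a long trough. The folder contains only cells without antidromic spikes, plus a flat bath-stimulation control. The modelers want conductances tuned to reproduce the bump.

Fitting that bump would credit it all to coupling and could badly inflate my conductances. Nerve shocks may transiently raise intrinsic excitability, which neither the cell selection nor the bath control rules out. I need matched recordings before and during 100 µM meclofenamic acid, with bump and trough measured separately. If the trough goes, the blocker acted, and any bump left over gets its own model term. I cannot prove that term is intrinsic, since blockade might be partial or chemical synapses involved. Meanwhile, I will mark the conductances as undetermined.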